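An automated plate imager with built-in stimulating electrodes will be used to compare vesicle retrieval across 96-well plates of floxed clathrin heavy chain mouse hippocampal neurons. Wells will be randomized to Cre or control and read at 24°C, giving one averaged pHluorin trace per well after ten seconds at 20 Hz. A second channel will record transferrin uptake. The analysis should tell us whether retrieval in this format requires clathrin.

Pooling every well with low transferrin signal could yield a precise but false finding of independence. Uptake is mostly lost by 75% depletion of somatic clathrin, where retrieval is barely changed, and retrieval is severely impaired only toward 90%. Adding more shallowly depleted wells cannot correct that.

Measured clathrin will therefore be the predictor. Cre additions will be staggered daily so that wells span up to six days of depletion and reach about 90% loss. After imaging, wells will be fixed and stained for clathrin in somata and boutons. Uptake and peak-normalized retrieval rate will each be plotted against the amount remaining. Since the outcome is not consistent across labs, these curves will be our check on the pattern.

Each plate will include wells for wild-type rescue, external acid quenching, and AP2 and dynamin staining.

If both readouts decline together, transferrin may qualify future wells. If retrieval persists, we will report only the deepest loss tolerated. If a validated block appears only near 90%, we will conclude dependence and require that depth thereafter.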